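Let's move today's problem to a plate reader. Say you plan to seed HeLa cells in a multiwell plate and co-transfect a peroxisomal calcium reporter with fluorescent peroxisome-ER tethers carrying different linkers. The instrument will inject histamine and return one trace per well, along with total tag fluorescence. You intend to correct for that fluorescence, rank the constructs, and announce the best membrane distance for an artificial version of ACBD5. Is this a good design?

A well's trace adds up light from peroxisomes in thousands of cells, wherever those peroxisomes happen to be. Its tag fluorescence adds up all the tether, whether or not it has reached a peroxisome. So two equally bright wells need not contain equal bridging, and your correction cannot fix that.

Why should the linker matter here? In HeLa cells, one version can label peroxisomes and collect them near the nucleus, while another looks diffuse and leaves them scattered. The evidence is qualitative and comes from one pair of linkers, so you need to see what yours do.

That means using a microscope. Prepare parallel wells, reporter included, and image every variant against a peroxisome marker 24 hours after transfection. Compare targeting and position in cells of similar total brightness. If both agree, this confound is unlikely. If they don't, first try matching cells on peroxisomal tether signal and position, which will require single-cell recordings. If you can hardly find comparable cells, redesign.

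Now remember that every well still contains ACBD5. A construct can increase the rise there and give no detectable rescue when ACBD5 is depleted. So double your layout. Transfect control or ACBD5 siRNA 72 hours before reading, and plasmids 24 hours before, with a non-bridging control in each half.

Inject histamine to 100 µM in calcium-free buffer, then calcium to 1 mM. The first rise is your rescue readout, because depletion can leave the second intact. Keep the baseline and both rises as separate numbers, and repeat with a cytosolic reporter, since tethers can lower both baselines. Then test the tether-by-depletion interaction using independent transfections as your replicates.

What may you announce? Claim replacement only as far as a construct rescues. Credit distance only if electron microscopy shows different gaps while targeting, position and contact extent match. Otherwise, present your ranking as a ranking of constructs.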